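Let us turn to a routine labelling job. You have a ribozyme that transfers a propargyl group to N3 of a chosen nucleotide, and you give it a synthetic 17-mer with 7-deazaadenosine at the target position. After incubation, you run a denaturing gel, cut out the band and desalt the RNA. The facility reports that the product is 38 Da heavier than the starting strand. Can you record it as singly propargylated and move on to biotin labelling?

Yes, you can. Before accepting a mass like this, though, always ask which base received the group.

Had it been ordinary adenosine, I would be surprised to see +38 after a gel. N3-propargyladenosine takes up water and opens to a formamide at +56, which then sheds its formyl group. What you recover is an aminoimidazole at +28, still clickable but easily overlooked at 260 nanometres in a digest.

Now look at our substrate. The target is 7-deazaadenosine, and its propargyl adduct stays at +38 through purification. We have no correction to make, so we do the familiar arithmetic. Propargyl replaces hydrogen and adds 38.02 daltons. Our reference is the starting strand, which already contains the deaza base, so the mass of that substitution cancels when we subtract. One group predicts 38, two would predict 76, and the facility found 38.

Write down one propargyl group. Then set up your copper-catalysed reaction with biotin azide, and follow it by gel shift as you normally would.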